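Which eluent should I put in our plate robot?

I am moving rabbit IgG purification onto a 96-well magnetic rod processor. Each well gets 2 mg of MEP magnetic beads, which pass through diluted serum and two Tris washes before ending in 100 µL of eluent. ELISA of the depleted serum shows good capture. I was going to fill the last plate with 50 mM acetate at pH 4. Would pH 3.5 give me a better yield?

Stay at pH 4 and try 0.5 M total acetate, mixing for ten minutes. Your final wells hold 20 mg/mL beads. In a suspension that thick, 50 mM acetate may free less than a fifth of the bound IgG, and lowering its pH is unlikely to help. With 0.5 M, expect roughly three quarters, along with more contaminating protein. Shrinking the volume will reduce release.

Results vary among labs, so run a row spanning 0.05–1 M. Check IgG by ELISA and albumin by gel, then use the weakest buffer that yields enough.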